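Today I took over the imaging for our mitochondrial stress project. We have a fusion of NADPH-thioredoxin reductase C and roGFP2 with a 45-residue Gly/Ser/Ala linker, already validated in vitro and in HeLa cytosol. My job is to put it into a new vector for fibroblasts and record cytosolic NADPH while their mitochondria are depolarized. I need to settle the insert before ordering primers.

Does the insert need changing? A linker this long becomes a concern when the fusion must enter mitochondria or chloroplasts, where it can prevent accumulation and I would start with 30 residues. Here the treatment acts on mitochondria, but the measurement is cytosolic. The sensor has no organelle to enter, and the existing linker works in the cytosol.

I will transfer the validated insert unchanged. Then I will check expression in the fibroblasts, calibrate the 405/488 nm ratio, and record alongside the matching inactive control and untreated cells.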